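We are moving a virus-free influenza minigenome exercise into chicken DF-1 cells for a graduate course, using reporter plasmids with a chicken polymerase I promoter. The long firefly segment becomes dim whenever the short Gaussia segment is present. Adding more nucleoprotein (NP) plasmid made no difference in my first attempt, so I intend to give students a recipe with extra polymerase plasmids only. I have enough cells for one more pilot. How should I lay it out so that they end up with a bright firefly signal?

Keep extra NP in the pilot. NP can be sufficient at baseline and become inadequate once polymerase rises. Polymerase alone may dim both reporters, especially the longer one, so your best first candidate is to scale NP and all three polymerase plasmids in proportion.

Set up baseline, extra NP, extra polymerase and both together, with empty vector keeping total DNA constant. Under each condition, transfect firefly alone, Gaussia alone and the pair, all in replicate.

Divide each raw reading by its matching baseline reading. Choose the class recipe by whether raw firefly rises in the paired wells. Separately, calculate R = (F together / G together) / (F alone / G alone), using firefly (F) and Gaussia (G) readings from the same condition. R describes balance, and it can rise merely because firefly alone has dropped. It cannot tell students how much light to expect.

These expectations come from human cells, and the NP shortage is a plausible but unproven explanation. DF-1 cells may behave differently, so take the expected values for your handout from your own replicates.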